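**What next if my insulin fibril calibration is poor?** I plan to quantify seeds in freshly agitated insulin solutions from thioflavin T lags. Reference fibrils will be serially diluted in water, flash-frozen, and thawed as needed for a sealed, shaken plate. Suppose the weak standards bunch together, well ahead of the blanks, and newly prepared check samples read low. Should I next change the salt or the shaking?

**Best answer:** Both would act on every well, whereas only your references pass through storage. Seeded growth depends on the number of active ends, so anything that divides the same mass into more pieces makes a tube outperform its label.

That is the probable, though unproven, explanation for a quirk of recombinant alpha-synuclein. Its water dilutions can seed much earlier after one freeze-thaw cycle, and earlier yet after five, with the weakest gaining most. If insulin does likewise, your curve would flatten and fresh samples would be underestimated.

Test that suspicion before altering the reaction. Give whole series zero, one or five cycles, and plate them together with replicates and unseeded wells in three separate experiments. If freezing is responsible, the unfrozen series should be steeper and recover your check samples. In that case, dilute afresh for every calibration.

Repeat this in your sample liquid, because diluent matters too. Synuclein seeds in cerebrospinal fluid show no obvious freezing shift, yet that fluid can accelerate or inhibit them and varies by donor. So spike several lots of your liquid, and treat estimates across lots as approximate.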